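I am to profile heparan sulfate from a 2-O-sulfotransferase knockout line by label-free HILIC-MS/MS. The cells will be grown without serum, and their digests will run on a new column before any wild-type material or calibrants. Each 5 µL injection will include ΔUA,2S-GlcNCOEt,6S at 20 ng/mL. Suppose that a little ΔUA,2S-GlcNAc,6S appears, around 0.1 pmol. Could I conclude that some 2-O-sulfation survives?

Carryover from the wild type would be everyone's first objection, but the knockout runs before it.

What bothers me is that I'm testing for absence after deliberately adding a near twin of the thing sought. As a true signal approaches zero, whatever the addition contributes becomes the whole reading. It would also repeat nicely, since each replicate gets the same dose.

My addition is about 0.17 pmol of a compound with propionyl where the analyte has acetyl. Even a complete knockout could thus appear leaky, and I might go hunting for a compensating enzyme. Nor could I explain away a missing trisulfated peak as mere fragility, since that species can be measurable down at 0.025 pmol.

The standard itself can limit detection of ΔUA,2S-GlcNAc,6S to roughly 0.25 pmol, probably because it contains some, although that isn't established. So 0.1 pmol would prove nothing yet. I'll open the sequence with solvent and replicate spike-only vials, then change the spike concentration to see whether the peak follows. From the scatter, s, of the blanks' area ratios at my working spike, I'll estimate a detection limit of 3.3s divided by the calibration slope. Unless the blank-corrected knockout exceeds it, I'll write "not detected".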